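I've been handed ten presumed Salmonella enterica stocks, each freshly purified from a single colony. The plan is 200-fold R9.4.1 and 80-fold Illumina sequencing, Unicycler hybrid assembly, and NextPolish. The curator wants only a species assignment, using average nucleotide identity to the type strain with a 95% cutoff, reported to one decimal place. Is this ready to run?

Mixed stocks would be most people's first concern, but the colony purification addresses that.

The plan does rely on a single polisher, so anything invisible to it will persist. With these read types, that probably means errors in repeats. Running medaka first makes the draft temporarily far worse, but lets NextPolish finish at about six errors instead of several dozen. I may well be leaving thirty or so avoidable errors in each genome.

Could they change a species assignment? Thirty bases in 4.8 million come to about 0.0006 percentage points of identity. That is less than a hundredth of the reporting step, and the species boundary itself is much less sharp than that. The curator would reach the same conclusion from either assembly.

I'll run Unicycler and NextPolish as written, calculate the identities, and send the assignments.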